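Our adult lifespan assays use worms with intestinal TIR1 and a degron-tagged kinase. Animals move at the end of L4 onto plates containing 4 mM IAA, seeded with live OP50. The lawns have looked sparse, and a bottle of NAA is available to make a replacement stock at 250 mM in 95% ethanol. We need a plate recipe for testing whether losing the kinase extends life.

1. Make the replacement from the potassium salt, K-NAA, at 250 mM in water. Ethanol-dissolved NAA supplies the same active ion but can also leave lawns sparse, and food supply affects lifespan.

2. Store the stock at 4°C and add 4 mL per liter to agar at about 50°C. The resulting 1 mM is often sufficient, so use 16 mL only if the kinase persists.

3. Pilot survival on both K-NAA and IAA, including untagged worms to reveal effects unrelated to the kinase. Phenotypes can differ and neither auxin reliably wins, so unchanged survival on one is inconclusive.

4. Give each its own solvent control. K-NAA needs plain plates. A 250 mM IAA stock in 95% ethanol needs 0.38% ethanol at 1 mM and 1.52% at 4 mM, because solvent rises with dose.

5. Inspect equally seeded lawns before transferring worms, since K-NAA's advantage rests on slim evidence. Include K-NAA plus matched ethanol to distinguish solvent from form.

6. If lawns remain unequal, feed equal amounts of concentrated OP50 so that diet cannot masquerade as kinase loss.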